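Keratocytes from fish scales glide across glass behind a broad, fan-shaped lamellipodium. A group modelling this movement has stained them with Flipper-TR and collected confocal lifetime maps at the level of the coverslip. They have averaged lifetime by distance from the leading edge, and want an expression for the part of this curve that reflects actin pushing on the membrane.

Subtract the profile of shape-matched, actin-arrested cells, and read the slope beyond the outer 1–2 µm. At distance d, approximately,

τ(d) = τ_adhered + δ·f(d) + g(d).

Here δ is free membrane's extra lifetime, about 0.25 ns on glass, f is its share of the signal, and g is actin's contribution. Membrane curves upward at every edge, even still or retracting ones, so δ·f creates a narrow rim that inflates edge-minus-centre values. Arrest removes only g, giving τ_untreated − τ_arrested ≈ g, typically a near-linear decay over about 10 µm. Check δ in keratocytes by imaging their upper membrane.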